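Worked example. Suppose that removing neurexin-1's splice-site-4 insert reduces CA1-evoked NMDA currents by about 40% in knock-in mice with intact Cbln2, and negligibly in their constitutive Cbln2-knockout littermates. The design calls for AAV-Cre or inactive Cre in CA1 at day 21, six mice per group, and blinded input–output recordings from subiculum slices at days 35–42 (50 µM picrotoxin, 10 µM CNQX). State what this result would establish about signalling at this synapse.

Let's draw four groups: insert retained or removed, each with or without Cbln2. We put Cre in CA1 and record in subiculum, so the splice change is presynaptic and the readout postsynaptic. Picrotoxin and CNQX isolate NMDA currents, with magnesium block relieved as usual. What matters is the difference between the two Cre effects, about 40% versus almost nothing.

Could lifelong loss of Cbln2 have altered Cbln1, neurexins or GluD receptors enough to mislead us? Each knockout group is compared with another sharing that history, so a baseline adjustment cancels. Replacement by Cbln1 would tend to preserve the splice effect, whereas we see it disappear. Compensation would have to disable almost all of an otherwise Cbln2-independent pathway. That is possible, but much less likely than loss of a direct partner, since cerebellins bind insert-containing neurexins and bridge them to GluD.

Could we instead be at a measurement floor? Knockout currents would have to be so small that a further 40% fall was invisible. Our input–output curves show this directly, and currents that grow clearly with stimulation leave room to see it.

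We would therefore conclude that presynaptic neurexin-1 carrying the insert sustains larger NMDA receptor responses at CA1–subiculum synapses, and that this effect requires Cbln2. The result supports trans-synaptic signalling through a neurexin-1–Cbln2 complex, although it does not itself identify the postsynaptic partner or distinguish changes in receptor number from changes in function.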